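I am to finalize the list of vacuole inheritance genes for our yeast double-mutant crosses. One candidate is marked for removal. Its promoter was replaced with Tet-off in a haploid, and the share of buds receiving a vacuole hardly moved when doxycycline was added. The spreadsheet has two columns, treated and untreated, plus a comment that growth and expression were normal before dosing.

Both columns come from the promoter-swapped strain. Inheritance might be defective in both, even with normal growth and expression, so dropping this candidate could discard a real contributor. I will score the wild-type parent alongside it, with and without drug, and include the conditional strain carrying a restored native-promoter copy. If untreated cells fall below the parent and that copy fixes them, the gene stays, and I will size its effect as repressed divided by wild type. If they clearly match the parent, the spreadsheet's comparison holds.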